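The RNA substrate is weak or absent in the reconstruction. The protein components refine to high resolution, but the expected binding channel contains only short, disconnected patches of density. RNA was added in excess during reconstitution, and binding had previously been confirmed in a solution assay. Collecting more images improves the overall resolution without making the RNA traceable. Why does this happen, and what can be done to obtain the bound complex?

Most likely, few of the imaged particles contain RNA, because it dissociates during cleanup, dilution or freezing. More images then simply improve the map of the empty protein. The best first attempt is to add RNA shortly before freezing, with no subsequent separation. Use a 1.5 to 3 fold molar excess, keep free RNA at least ten times above the Kd, and incubate for 10 to 20 minutes.

The main causes, in likely order, each have a remedy.

- Binding may be weaker under grid conditions. Repeat the assay in the exact freezing buffer, at the same concentrations and temperature. Try 50 to 100 mM salt and maintain any required magnesium or nucleotide.
- The air-water interface may strip RNA or favor empty particles. Try a mild detergent with more concentrated sample, a graphene oxide or thin carbon support, or faster plunging.
- Bound particles may be averaged with empty ones. Run focused 3D classification without alignment, masking the channel and adjacent domains, with four to eight classes.
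- RNA may be mobile or bound in several registers. Use a substrate just longer than the footprint, with a preferred motif or adjoining duplex to fix its position.
- RNA may be degraded, or processed and released. Use RNase inhibitor for contamination, and a catalytic mutant, resistant RNA or nonhydrolyzable nucleotide for turnover.

To distinguish these quickly, classify the existing data and inspect an unsharpened map filtered to 6 to 8 Å, where mobile RNA often becomes continuous. Meanwhile, run the sample as prepared for freezing on native and denaturing gels. Shortened RNA indicates cleavage, while mostly unbound protein points to the binding conditions. An intact complex points to freezing or disorder. An RNA-free map helps establish whether the patches are RNA at all, since basic channels also bind free nucleotides and buffer anions.

If occupancy remains low, capture complexes through tagged RNA, then crosslink mildly, for example with 0.05% glutaraldehyde for 10 minutes on ice in amine-free buffer, followed by a Tris quench.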